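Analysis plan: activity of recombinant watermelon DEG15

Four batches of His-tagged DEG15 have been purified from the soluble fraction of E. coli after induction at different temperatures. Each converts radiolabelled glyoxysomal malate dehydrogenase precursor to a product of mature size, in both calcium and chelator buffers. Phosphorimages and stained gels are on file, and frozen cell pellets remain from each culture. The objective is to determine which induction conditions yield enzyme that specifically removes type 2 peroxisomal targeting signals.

All the existing evidence rests on one precursor whose junction is exceptionally easy to cut. An unrelated cysteine endopeptidase can generate mature malate dehydrogenase, and so can DEG15 behaving as a general protease. Cleavage in chelator adds to the doubt, since specific processing is attributed to the calcium-favoured dimer. The current images will therefore count only as evidence of proteolysis.

**Primary endpoint.** A batch will pass only if it converts both thiolase and glyoxysomal citrate synthase precursors into discrete mature-sized products absent from buffer-only and inactive-enzyme lanes. Cleavage of malate dehydrogenase alone will be scored as failure, however complete it is.

**Materials.** Enzyme will be purified afresh and inspected by gel, because it degrades during overnight refrigeration. All three radiolabelled precursors will be cleared at 50,000 × g for 20 minutes.

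**Reactions.** Enzyme and substrate, 10 µL each, will be held at 30°C for three hours and overnight, with either 2 mM calcium plus calmodulin or 2.5 mM EDTA/EGTA. Products will be resolved beside mature size markers.

**Supporting measurements.** Reduced processing in chelator will strengthen a pass. General protease activity will be assessed with 0.13% β-casein at 30°C, sampled immediately and at 4 and 24 hours.

**Validation.** These conditions are not established to support native processing. Plant-derived dimer, if available, will be used to verify substrate cleavability and set numerical thresholds.

**Contingency.** It is plausible that no batch will pass. Soluble bacterial enzyme may be incompletely folded, and calcium with calmodulin cannot be counted on to rescue it. In that event the endpoint will stand, and functional work will move to complementation of a deg15 knockout plant. Constructs will retain their peroxisomal targeting signal, with full-length DEG15 as the reference. Immunoblots will distinguish precursor from mature thiolase and malate dehydrogenase, the latter being a valid reporter in plants. A variant will be called inactive only if its protein is shown to accumulate.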